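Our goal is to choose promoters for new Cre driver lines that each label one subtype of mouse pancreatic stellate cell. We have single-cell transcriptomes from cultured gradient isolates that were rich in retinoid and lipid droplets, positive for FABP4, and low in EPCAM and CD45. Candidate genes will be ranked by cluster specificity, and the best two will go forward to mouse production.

Ranking will begin only after mesothelium is removed. It can survive these quality checks and form a large, distinctive cluster, so its genes could top the ranking and yield a driver for the pancreatic surface. Limited evidence puts its possible share near one-third; we will calculate ours. Msln/Upk1b-positive, Dpt-negative clusters will be excluded, and the remaining fibroblasts reclustered. Matched cultures will be co-stained for mesothelial GPM6A and fibroblast SCA1 to cross-check composition. Shortlisted genes must then be confirmed in sorted SCA1-positive, retinoid-positive, F4/80-negative cells before any line is commissioned.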